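**Background**

Assaying serotonin in rat orbitofrontal cortex is meant to confirm that a local chemical lesion worked. Levels fall steeply at first but can be normal three months later, probably because fibres regrow. An assay postponed until behavioural testing ends can therefore make a good lesion look like a failure.

More generally, a check made after a system has readjusted cannot tell you its earlier condition.

**Exercise**

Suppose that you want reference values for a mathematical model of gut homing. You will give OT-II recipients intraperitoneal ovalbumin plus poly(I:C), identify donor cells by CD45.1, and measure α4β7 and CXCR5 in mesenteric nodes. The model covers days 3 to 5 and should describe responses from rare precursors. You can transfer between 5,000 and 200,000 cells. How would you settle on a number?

**Solution**

One starting choice must be acceptable throughout a changing response. Its consequences can wear off, so agreement at the finish is weak reassurance. Transfer size corresponds to the lesion, day 3 to the depleted period, and day 5 to the delayed assay. Checking only then would approve a large transfer and build an artificial early excess into the model.

The direction has to be learned from this system. Competition for dendritic cells suggests less α4β7, but 50,000–200,000 cells give a larger positive fraction on day 3 than 5,000 do, for unknown reasons. Fractions are similar by day 5, while CXCR5+ frequency and relative egress are not detectably affected.

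Titrate 5,000, 50,000 and 200,000 cells under identical immunization, collecting nodes on both days. Estimate each day's difference from the lowest dose, and use 5,000 for the reference values if it gives enough events.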